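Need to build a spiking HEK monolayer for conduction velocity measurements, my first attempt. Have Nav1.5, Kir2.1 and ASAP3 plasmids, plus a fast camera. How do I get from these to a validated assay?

I'd make a stable, clonal Nav1.5 and Kir2.1 line, then pace a confluent sheet from one edge. Transient transfection is usually too patchy for reliable conduction. Allow two to three months, or request an established spiking HEK line to skip most of that.

- Sequence the Nav1.5 plasmid, which rearranges readily, and grow it in a stable bacterial strain at 30°C. Check that your plasmids have different selection markers.
- Introduce Nav1.5, then Kir2.1. Run kill curves, expecting roughly 500 µg/mL G418 or 1 to 2 µg/mL puromycin. Add ASAP3 last and sort for moderate expression.
- Screen about 20 clones for stimulated spikes, which appear as dimming. Patch the best, looking for rest near −70 to −90 mV and all-or-none spikes. Favor clones with just enough Kir2.1 to do this reliably, since the overexpressed channel can roughly halve ASAP3's response and shift its midpoint positive. Velocity depends on timing and should tolerate this, but don't convert dimming to millivolts without calibrating in your own line. Freeze plenty early, because expression drifts.
- Seed about 150,000 cells/cm² on fibronectin-coated glass and image at full confluence, around two days later. Use Tyrode's solution at a fixed temperature, since velocity is temperature sensitive.
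- Pace with a bipolar platinum electrode at 1 to 2 Hz, using 2 to 5 ms pulses at 1.5 times threshold. Image a 3 to 5 mm field at 500 to 1,000 frames per second with 470 nm excitation.
- Average 10 to 20 beats, define activation at half-maximal dimming, and fit activation time against distance, excluding the first millimeter from the electrode. Velocity is the inverse slope, typically a few centimeters per second with native coupling.

To validate, show reversible, dose-dependent slowing with lidocaine at 30 to 300 µM, and slowing or block with 100 µM carbenoxolone to confirm gap junction dependence. Include vehicle and time controls across three independent platings, counting each monolayer once. Propagate waves in both directions too, since a rolling shutter can bias velocity.

If cells spike but waves fail, check confluence, then add connexin 43, which also speeds conduction. If they won't spike, try 2 mM external potassium to relieve sodium channel inactivation. If ASAP3 is too dim at low magnification, bin pixels or use FluoVolt in the sensor-free line. If it is bright but responds weakly to full electrical spikes, try ASAP5 or JEDI-1P, which Kir2.1 affects less.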